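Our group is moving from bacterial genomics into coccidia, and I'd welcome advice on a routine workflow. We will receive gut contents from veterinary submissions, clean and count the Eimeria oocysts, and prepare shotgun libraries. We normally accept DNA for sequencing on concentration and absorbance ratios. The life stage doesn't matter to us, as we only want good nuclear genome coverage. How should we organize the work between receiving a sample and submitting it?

The usual routine is to extract promptly and trust a high yield with clean ratios, but those checks cannot tell parasite DNA from host or bacterial DNA. Fresh oocyst extracts can pass both and still waste nearly a whole run.

Build in a holding period. Clean the oocysts on the day of harvest, then agitate them in 2% potassium dichromate at about 21°C. Confirm sporulation on day three, and carry on until week five. Coverage can improve by well over tenfold, chiefly in the weeks after sporulation, probably as contaminating DNA breaks down. Freezing early would be expected to preserve that DNA. Mitochondrial and apicoplast reads remain a small share despite the wait.

Next, wash away the dichromate, bleach if you wish, disrupt with 0.5 mm glass beads and extract. Be suspicious of yields far above 0.5 µg per million sporulated oocysts, and size each order from a shallow pilot.

Five weeks is provisional and may not suit every isolate. Run qPCR on weekly aliquots to find when parasite nuclear copies per nanogram stop climbing.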